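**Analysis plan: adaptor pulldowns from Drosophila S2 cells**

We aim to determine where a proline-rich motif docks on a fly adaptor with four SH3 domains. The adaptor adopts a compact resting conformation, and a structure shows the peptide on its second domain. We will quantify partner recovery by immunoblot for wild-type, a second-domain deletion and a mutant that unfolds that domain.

Rejecting the second domain because its mutants still bind could discard a real site. Wild-type may be masked, and either mutation could expose other SH3 domains that more than replace it.

If this domain adjoins the contacts keeping the adaptor closed, we will provisionally predict increased recovery, although precedent is slight. We will report partner per captured bait across at least three experiments alongside tag-only background, omitting fold changes when wild-type approaches that background. We will infer additional sites if binding persists or rises, other isolated domains bind, and mutating the motif abolishes recovery.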